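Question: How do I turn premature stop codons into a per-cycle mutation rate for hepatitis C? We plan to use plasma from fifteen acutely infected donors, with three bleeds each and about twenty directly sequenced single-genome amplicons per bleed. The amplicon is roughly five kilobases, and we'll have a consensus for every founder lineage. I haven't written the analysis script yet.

Best answer: Your method uses a supposedly fatal defect as proof that a change is brand new. That works only if carriers never reproduce. If some do, one event leaves a family, and a head count credits each member as another event.

In hepatitis C, stops aren't always fatal. They can persist between bleeds, probably because an intact genome sharing the cell makes the missing proteins. Tallying every affected sequence would then make the polymerase look less accurate than it is.

Have the script count an identical stop once per donor. With 60 genomes and, say, 500 possible stop-creating substitutions in each, ordinary error rates give only about 0.0001 coincidental pairs.

Editing hotspots break that arithmetic, so screen first for excess guanine-to-adenine changes at tryptophan codons in APOBEC3-preferred contexts. If you find any excess, analyse those sites separately and merge repeats only with evidence of common descent.

For the rest, call stops against the founder consensus, pool all three bleeds, and group by position and substitution. Keep different donors, and clearly separate founder lineages, apart. The number of groups is N. Sum the possible stop-creating substitutions over all genomes, identical ones included, to get T. Report 3N/T with an exact Poisson interval, alongside the uncollapsed estimate.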